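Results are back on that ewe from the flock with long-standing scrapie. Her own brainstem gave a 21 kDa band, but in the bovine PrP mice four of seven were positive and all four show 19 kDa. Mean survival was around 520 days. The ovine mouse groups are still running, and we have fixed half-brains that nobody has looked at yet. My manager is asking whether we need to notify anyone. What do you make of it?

Yes, I would tell your national TSE reference laboratory today and ask about formal notification to the veterinary authority, even if the flock's scrapie is already reported. Describe it as "19 kDa PrPres on passage in bovine PrP mice, BSE not excluded", and tell your biosafety officer too.

My best bet is still scrapie. The possibilities, likeliest first, are:

1. The mice selected a minor scrapie component, such as a CH1641-like strain, or the strain shifted in the new host. Classical scrapie often gives 19 kDa in bovine PrP mice.
2. There was a mix-up or contamination, particularly if BSE was handled alongside. Check inoculation records, cage identities and mouse genotypes.
3. A low level of BSE is present alongside scrapie. Sheep BSE usually affects nearly all bovine PrP mice much sooner, but a small dose could give your result.

To separate these, I would work in this order:

1. Reblot the ewe and all four mice with a core antibody and P4 or 12B2, beside BSE, scrapie and CH1641 controls, ideally from the same mouse line. Both BSE and CH1641 lose the N-terminal signal, but strong diglycosylated dominance favours classical BSE, while an extra fragment near 14 kDa with SAF84 favours CH1641.
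2. Have the fixed half-brains read blind for lesion profile and PrP immunohistochemistry, including the three negatives. This is your best unused evidence.
3. Let the ovine groups finish, and type each mouse individually against references in that line. A mixture of 19 and 21 kDa would not settle it, since even BSE alone can give a few 21 kDa brains in some lines. If you have ARQ and VRQ groups, compare attack rates and survival. Poorer transmission in VRQ than in both ARQ and bovine mice would point towards BSE. That is a tentative guide for goat isolates and may not hold for sheep, low titres or mixtures, so check it against the blots.
4. If doubt remains, ask the reference laboratory about second passage or discriminatory PMCA. BSE should settle into its characteristic short incubation and pathology on repassage.

Don't wait for these before calling. Set aside untouched ewe tissue and the original inoculum for independent testing, and have her genotype, age and flock history ready.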